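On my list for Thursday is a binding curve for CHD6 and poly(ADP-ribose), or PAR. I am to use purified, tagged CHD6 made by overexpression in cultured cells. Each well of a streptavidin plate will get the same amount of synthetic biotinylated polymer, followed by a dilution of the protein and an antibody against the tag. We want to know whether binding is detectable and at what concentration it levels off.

The word "overexpression" makes me pause, because excess CHD6 strongly lowers the PAR that HEK293 cells accumulate after peroxide, even when its breakdown by PARG is blocked. If I were precipitating CHD6 from those cells and looking for their polymer, I could not trust a negative. I would have to supply PAR on beads.

In this assay, though, the polymer is synthetic and I set its amount with a pipette. Whatever CHD6 did to PAR in the cells that produced it has no bearing on how much is in my wells. There is no need to measure PAR induction in those cultures.

I will coat the wells equally, block, and incubate with the dilution series. After washing, I will detect the tag and subtract the signal from matching biotin-only wells. The tag alone and a known PAR binder will be my negative and positive controls. A rising curve that plateaus indicates saturable binding, while a flat one with a working positive control means none was detected over this range. I will run the plate as planned and read it normally.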